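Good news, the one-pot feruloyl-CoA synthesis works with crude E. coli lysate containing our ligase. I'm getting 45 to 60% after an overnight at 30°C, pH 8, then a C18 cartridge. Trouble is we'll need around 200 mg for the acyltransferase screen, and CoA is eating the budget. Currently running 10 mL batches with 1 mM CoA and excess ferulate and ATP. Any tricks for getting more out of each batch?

I'd get the ligase out of the crude lysate and stop the reaction sooner. E. coli thioesterases hydrolyse the product, other enzymes degrade CoA and ATP, and a night at pH 8 encourages CoA oxidation. If the ligase is His-tagged, one nickel column and a desalt should do. Otherwise, try an ammonium sulfate cut and a shorter incubation with more enzyme.

Start with 100 µL trials at pH 7.5 and 30°C, using 1 mM CoA, 2 mM ferulate, 3 to 5 mM ATP and 5 to 10 mM magnesium chloride. Add about 1 U/mL inorganic pyrophosphatase to pull the reaction forward. Follow it by HPLC at 260 and 345 nm at 0.5, 1, 2, 4 and 8 hours, and harvest at the plateau. Product that rises and then falls means hydrolysis. If it stalls with CoA remaining, add fresh ligase and ATP. If CoA disulfide appears, use 0.5 to 1 mM TCEP rather than DTT, which can attack the thioester.

Also measure product before and after the cartridge, since some of your missing yield may be in the flow-through. Acidify to pH 4 to 5, spin out the protein, load without organic solvent, wash with dilute ammonium acetate and elute with aqueous methanol. Scale the sorbent with the batch, because excess ferulate competes for it. Freeze-dry and store aliquots at -80°C, keeping light off throughout to limit isomerisation.

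You need about 210 µmol, which takes roughly 325 mg of CoA at 50% isolated yield or 205 mg at 80%. Prove one 50 mL batch, and at 80% you'll need five or six in all. If CoA is still too expensive, you can make it from reduced pantethine and ATP with purified E. coli CoaA, CoaD and CoaE, which pays off if you'll need repeat batches.

Check the screen volume too, since 1,000 assays of 50 µL at 200 µM use under 10 mg.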